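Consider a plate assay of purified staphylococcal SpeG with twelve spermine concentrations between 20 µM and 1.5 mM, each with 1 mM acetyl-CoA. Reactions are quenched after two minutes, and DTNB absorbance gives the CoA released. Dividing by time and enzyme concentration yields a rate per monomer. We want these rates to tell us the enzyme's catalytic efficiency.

Suppose allosteric spermine binding slowly primes a fraction f of the enzyme. Then v = f·v(primed) + (1 − f)·v(unprimed). For polyamine-free enzyme added last, f starts near zero and grows with spermine concentration, which can produce a sigmoid. If turnover falls and half-saturation rises by tens of times each, their ratio, efficiency, drops roughly a thousandfold.

Thus f must settle before timing begins. Keep spermine in every dilution, pre-incubate at each test concentration until rates plateau, and initiate with acetyl-CoA. This model is unproven, so check the gain against otherwise identical unprimed reactions.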